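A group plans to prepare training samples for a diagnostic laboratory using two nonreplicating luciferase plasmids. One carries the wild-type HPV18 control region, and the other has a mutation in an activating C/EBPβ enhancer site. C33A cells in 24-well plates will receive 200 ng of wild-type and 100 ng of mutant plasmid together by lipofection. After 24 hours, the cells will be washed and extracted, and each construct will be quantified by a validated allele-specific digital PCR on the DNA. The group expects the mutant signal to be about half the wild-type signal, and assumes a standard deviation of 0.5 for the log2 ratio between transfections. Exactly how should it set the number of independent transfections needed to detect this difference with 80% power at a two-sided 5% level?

We should first ask why the mutant signal would be half. A weakened enhancer could lower transcription, but we are measuring DNA, and these plasmids don't replicate. The expected ratio comes from the mixture itself: 100/200 = 0.5, or −1 on the log2 scale. An entirely harmless mutation would give the same result. That is fine for training samples, where a known DNA ratio is what we want, although it tells us nothing about enhancer activity.

Could anything distort that ratio? Plasmid stuck to the cell surface may survive washing, but it should carry the same proportions. Nearly identical constructs delivered together should also enter, decay and extract alike, and the validated assay deals with allele cross-detection. An error in the stock concentrations would shift every well together, so replication wouldn't correct it, but we have no reason to expect one approaching twofold.

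Because both constructs share a well, each independent transfection gives us one log2 ratio. We therefore need a one-sample t test against zero, with a standardized effect of 1/0.5 = 2. Repeated PCR measurements of one extract don't add to the sample size.

The normal approximation gives n = (1.96 + 0.84)²/2² = 1.96, suggesting two transfections. That is too optimistic, because we will be estimating the standard deviation from very few observations. We need the noncentral t distribution, with n − 1 degrees of freedom and noncentrality 2√n, and we take the smallest n that reaches 80% power.

With four transfections, the noncentrality is 2√4 = 4 and the critical value on three degrees of freedom is 3.18. The probability of falling beyond either critical limit is about 75%, which falls short. With five, the noncentrality is 2√5 = 4.47 and the critical value on four degrees of freedom is 2.78, giving about 91%.

So we should use five independently prepared transfections and test their mean log2 ratio against zero. We can be confident of a mean near −1, reflecting the input ratio, and five is the right number provided the assumed standard deviation holds.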